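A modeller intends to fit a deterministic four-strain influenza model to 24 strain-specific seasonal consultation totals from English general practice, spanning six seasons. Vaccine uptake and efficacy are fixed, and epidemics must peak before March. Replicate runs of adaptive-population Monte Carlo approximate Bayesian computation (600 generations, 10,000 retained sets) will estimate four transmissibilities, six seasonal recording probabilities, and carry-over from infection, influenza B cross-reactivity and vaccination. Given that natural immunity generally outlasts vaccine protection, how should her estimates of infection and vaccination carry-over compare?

Her estimates will follow the biology only if the totals can separate the mechanisms, so the main concern is that transmissibility, immunity and recording might compensate for one another. She has 13 parameters for 24 observations, and the six recording probabilities can absorb much of each season's overall size. However, each is shared by four strains, leaving about 18 comparisons within seasons to inform the other seven parameters. A constant transmissibility cannot readily mimic a strain being suppressed just after its own large epidemic, whereas infection carry-over does exactly that. The peak deadline also excludes slow epidemics that might otherwise fit. Trade-offs should widen the estimates, but reversing their order would require that distinctive pattern to be largely lost.

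Recording cancels from those comparisons only if strains within a season are equally likely to cause a consultation. They differ in severity and age distribution, so cancellation will be imperfect. A steady difference should mostly distort the transmissibilities. To erase infection carry-over, errors or antigenic drift would have to repeatedly favour the previous season's dominant strain. That could happen in an individual season, but dilution is likelier than erasure across the series.

Vaccine carry-over has a weaker signature, because uptake changes slowly and many recipients are revaccinated, masking residual protection. It also inherits errors in the fixed efficacies. This limits how literally she should take a small estimate, without giving a particular reason to expect a large one.

She should expect stronger carry-over from infection, with vaccine carry-over small, possibly near zero, and less firmly determined. She should compare both as reductions in next season's susceptibility, multiplying any retained vaccine fraction by the previous efficacy. Fitting simulated totals with known parameters would show how precisely she can recover the gap, which agreement between replicate runs alone cannot establish.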